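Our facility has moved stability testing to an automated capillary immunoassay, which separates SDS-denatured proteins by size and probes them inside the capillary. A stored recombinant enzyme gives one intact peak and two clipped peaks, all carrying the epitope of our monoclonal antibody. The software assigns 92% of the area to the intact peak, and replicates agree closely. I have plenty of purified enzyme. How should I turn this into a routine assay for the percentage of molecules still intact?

Calibrate those areas against a measurement that uses no antibody. Each peak reflects both abundance and detection efficiency, and clipped forms can respond differently despite retaining the epitope. Close replicates would simply repeat that error. The limited evidence comes from membrane blots, so establish the responses on your instrument.

Prepare a partly degraded reference rich in both products. Analyze it by capillary immunoassay and on a Coomassie gel, using linear dilutions. Identify the gel bands by mass spectrometry and match them to the peaks. Look especially for clear bands with tiny or missing peaks.

For each form, calculate r = A × M/C, where A is peak area, M is sequence-calculated mass and C is stain intensity, with both signals scaled to the same sample amount. Divide routine areas by their own r, then express the corrected intact area as a percentage of the corrected total.

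Verify this approximate correction on a separate stained sample, and establish detection limits by spiking into denatured formulation. If a product barely registers, change antibodies.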